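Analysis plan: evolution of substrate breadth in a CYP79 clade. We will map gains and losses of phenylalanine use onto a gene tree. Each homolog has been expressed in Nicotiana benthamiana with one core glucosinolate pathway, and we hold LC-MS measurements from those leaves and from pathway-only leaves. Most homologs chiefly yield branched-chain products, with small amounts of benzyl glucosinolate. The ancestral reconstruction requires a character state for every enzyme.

Conventional scoring would subtract the pathway-only mean and code zeros as absence, which could create false evolutionary losses. An active CYP79 can eliminate host background, so a control-sized signal may be wholly enzymatic.

We will therefore rerun the panel with pathway-only leaves and CYP79D2, which does not use phenylalanine, at identical strain doses and with identical downstream genes. All products will appear unsubtracted beside both controls and detection limits. Suppression is sparsely documented, so we will test whether CYP79D2 lowers benzyl here, without using it as a substitute blank.

A candidate mean M significantly above the pathway-only mean B will be coded as present. **Detectable signals that do not exceed B will be coded as unknown.** Their contribution spans max(0, M − B) to M, ignoring sampling error and assuming no increase in host production. We will follow these up with microsomal oxime assays on phenylalanine alone.

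Absence will require nondetection with both aliphatic and aromatic core pathways, without elongation genes. We will claim only transitions that survive either coding of the unknowns, and will not infer native roles.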